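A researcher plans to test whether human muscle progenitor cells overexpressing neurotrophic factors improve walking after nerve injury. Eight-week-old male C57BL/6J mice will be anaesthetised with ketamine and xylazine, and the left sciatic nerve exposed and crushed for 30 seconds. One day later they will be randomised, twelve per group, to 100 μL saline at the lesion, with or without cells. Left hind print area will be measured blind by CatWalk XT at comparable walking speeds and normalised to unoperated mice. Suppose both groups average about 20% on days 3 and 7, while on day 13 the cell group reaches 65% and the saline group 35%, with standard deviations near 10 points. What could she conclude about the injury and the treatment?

She could conclude that the crush caused a severe functional deficit in both groups, and that the cell treatment improved recovery of paw contact during walking by day 13. Recovery was still incomplete at that point.

Print areas of about 20% of normal on days 3 and 7 show that the mice were placing little of the injured paw on the walkway. The matching values suggest comparable injuries and no detectable early benefit. This timing fits a crush, in which axons degenerate beyond the lesion and must regrow before function returns. The rise to 35% with saline is consistent with the start of spontaneous recovery.

The day 13 difference is 30 percentage points, or about three standard deviations. With twelve mice per group, its standard error is about 4 points, giving a rough 95% confidence interval of 21 to 39 points. Randomisation, blinding and comparable walking speeds make bias an unlikely explanation, and both groups had the same anaesthesia, surgery and injection volume.

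Human cells will probably be rejected by immunocompetent mice, but they could act during the first few days, and the measured benefit does not require lasting engraftment. The comparison tests the engineered cells as a whole, so crediting the overexpressed factors specifically would require a control-cell group. Because crushed mouse nerves usually recover well over several weeks, the result is best described as faster functional recovery.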